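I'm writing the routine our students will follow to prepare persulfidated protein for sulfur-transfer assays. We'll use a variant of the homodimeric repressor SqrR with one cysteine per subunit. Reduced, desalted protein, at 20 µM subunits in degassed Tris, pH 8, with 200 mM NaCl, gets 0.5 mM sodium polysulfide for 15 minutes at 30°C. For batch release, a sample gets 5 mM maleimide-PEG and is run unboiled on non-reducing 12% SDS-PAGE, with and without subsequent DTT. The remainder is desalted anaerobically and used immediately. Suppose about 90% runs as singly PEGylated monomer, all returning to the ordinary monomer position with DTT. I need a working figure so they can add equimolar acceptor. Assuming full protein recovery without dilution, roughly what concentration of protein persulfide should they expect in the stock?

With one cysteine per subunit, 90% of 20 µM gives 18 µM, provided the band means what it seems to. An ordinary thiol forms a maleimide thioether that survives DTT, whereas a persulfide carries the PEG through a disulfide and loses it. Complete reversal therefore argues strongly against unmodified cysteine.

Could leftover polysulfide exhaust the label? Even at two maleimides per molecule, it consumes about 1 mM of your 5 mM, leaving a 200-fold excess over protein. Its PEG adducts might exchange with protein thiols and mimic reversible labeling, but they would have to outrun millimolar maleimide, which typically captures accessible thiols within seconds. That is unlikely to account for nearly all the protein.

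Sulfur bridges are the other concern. A lone cysteine cannot bridge within its subunit, but it could link to another subunit. Would that dimer still be there when you ran the gel? Both of your lanes have been through maleimide-PEG, whereas the stock has not, so they exclude only bridges that survive labeling.

Reasoning exposes that assumption but cannot test it. Limited experimental evidence on this kind of repressor indicates that polysulfide can turn a single-cysteine variant entirely into covalent dimer, which then becomes PEGylated monomer during labeling and loses its PEG with DTT. A fragile sulfur bridge is the suspected explanation. Your variant may or may not do this, but it would pass your release test either way.

I would therefore write no figure yet. Taking 90% of 20 µM gives a ceiling of about 18 µM, and the true value could be near zero. Have the students run an unlabeled aliquot of the desalted stock, unboiled and without reductant, beside the other lanes. If it is essentially all monomer, about 18 µM modified sites is a reasonable working value. Otherwise, subtract the subunits found in dimer for a conservative estimate, so that a quarter in dimer leaves about 13 µM. A mostly dimeric batch should not be released as persulfide.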